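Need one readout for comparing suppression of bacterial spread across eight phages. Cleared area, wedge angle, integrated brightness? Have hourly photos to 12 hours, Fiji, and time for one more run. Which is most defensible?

I'd use cleared area, expressed as a fraction of the colony footprint. It measures territory denied to the bacteria and copes with irregular shapes. Wedge angle assumes the sides stay straight, while brightness mixes spread with cell density and lighting.

Report it as early suppression. On swim plates, a wedge still widening at 12 hours can later narrow to a thin trail as unconsumed attractant draws the flanking fronts inward.

1. Choose one endpoint from your existing photos, the last hour before phage-free fronts approach the wall.

2. In Fiji, set the scale and fit a circle to the unaffected front. Subtract the first frame, apply one threshold rule throughout, and divide the uncolonised area inside the circle by its total area. If a phage slows the whole front, use the matched control's circle.

3. Spend the last run on replication, with four plates per phage and four buffer controls. Use freshly titred stocks at equal PFU, equal agar volumes, a spotting template, randomised positions and locked manual exposure.

4. Plot every plate, with means and confidence intervals, and compare phages by ANOVA with Tukey's test, including run as a block if you pool comparable runs. Each plate counts once, however many photos it has.

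Try the analysis before pouring, so you can fix any glare. Also take a 24-hour photo, because regrowth could change which phage looks best. If you need to claim lasting suppression, do that run on 24 cm plates inoculated near a corner, and watch for gap closure for about 48 hours.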